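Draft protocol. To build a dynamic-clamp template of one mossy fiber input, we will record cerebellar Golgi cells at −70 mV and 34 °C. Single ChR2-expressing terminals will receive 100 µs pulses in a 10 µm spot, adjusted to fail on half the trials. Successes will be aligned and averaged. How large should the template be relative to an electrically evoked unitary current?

Comments. A barely adequate stimulus is applied directly to the structure whose output we want. With no spike travelling in from elsewhere, output can depend on how hard that structure is pushed. Here, weak photocurrent probably depolarizes the terminal slowly and admits less calcium. The template could be only about 40% of the electrical response, understating every simulated input.

Near-threshold successes can be late, jittery and miniature-sized, so excluding failures is not enough. Results differ between labs, so check each terminal.

1. Raise pulse energy from below threshold, collecting 80–100 trials per level and searching at least 10 ms after each pulse.
2. Build the template at the lowest energy where success amplitude and failure rate have plateaued and timing is tight.
3. Confirm isolation there by moving the spot in 2 µm steps. Responses should vanish within about one spot diameter.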